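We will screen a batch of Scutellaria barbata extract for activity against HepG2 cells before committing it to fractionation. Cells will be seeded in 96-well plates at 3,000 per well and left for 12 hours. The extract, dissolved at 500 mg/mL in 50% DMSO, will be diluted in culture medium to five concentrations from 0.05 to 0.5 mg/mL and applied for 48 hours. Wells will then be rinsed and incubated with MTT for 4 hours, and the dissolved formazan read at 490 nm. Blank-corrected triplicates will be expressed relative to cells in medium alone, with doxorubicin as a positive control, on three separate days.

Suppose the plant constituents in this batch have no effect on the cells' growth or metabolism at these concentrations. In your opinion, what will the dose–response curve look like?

Let's take away any effect of the plant constituents on the cells and see what else could bend the curve. The solvent comes first, because it rises with the dose and our medium-only control contains none. Going from 500 mg/mL to 0.5 mg/mL is a 1,000-fold dilution, so 50% DMSO becomes 0.05% in the top wells and 0.005% in the bottom ones. We would need roughly 0.5 to 1% before expecting an appreciable change in HepG2 growth over 48 hours. We are at least tenfold below that, so the missing vehicle control should make no visible difference.

Next we ask whether the extract could create signal by itself. Scutellaria contains flavonoids and other phenolics that can reduce MTT without cells, and a brown extract can absorb at 490 nm. Either would lift the apparent viability at higher doses. But we remove the treatment and rinse before adding MTT. If each removal leaves roughly 5% of the liquid, we carry over only about a microgram per mL from the top dose. Some material may cling to cells or plastic, but it would have to be substantial to compete with four hours of formazan production by a growing culture. That is unlikely with a dissolved, well-diluted extract.

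So we expect an essentially flat line at about 100% of the medium-only control from 0.05 to 0.5 mg/mL, with ordinary scatter of roughly 5 to 10% and no consistent dose trend. There will be no IC50 to fit, and we would report it as greater than 0.5 mg/mL. Doxorubicin should still lower the signal clearly, showing that the assay can detect activity.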